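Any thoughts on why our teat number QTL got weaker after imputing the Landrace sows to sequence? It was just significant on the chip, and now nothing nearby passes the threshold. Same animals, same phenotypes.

My best bet is that the threshold moved. A Bonferroni correction for millions of variants is over a hundred times stricter than for a chip, so a borderline QTL can drop out with no change in the evidence.

The quickest test is to look up the original top chip SNP in both runs and compare its p-value, effect, allele frequency and sample count.

1. If the p-value is about the same, it's the threshold, and nothing is broken. Bonferroni is too conservative for tightly linked variants, so use the effective number of independent tests. Report the QTL as suggestive if it still falls short.

2. If the genotypes match but the p-value is worse, the model changed. A relationship matrix rebuilt from sequence can absorb more of the signal. Rerun with the original chip matrix and covariates, then try leaving the tested chromosome out of the matrix in both analyses.

3. If the SNP is missing or has fewer records, check your filters. Merging with the reference can drop chip SNPs, and hard calling can set uncertain genotypes to missing. Restore the typed SNPs and test dosages.

4. If the genotypes changed, or the surrounding variants have imputation R² below about 0.6 to 0.8, suspect the imputation. Confirm that chip and reference both use Sscrofa11.1 with matching strands and alleles. Plotting their allele frequencies against each other exposes most flips. Then reimpute that chromosome with as many related Landrace in the reference as possible. In Beagle, try an effective population size of a few hundred to a thousand, since the default is far too large for a pig line. If R² stays low locally, compare marker counts per Mb with the chromosome median. Sparse chip SNPs with unusually dense sequence variants can mark a duplicated or misassembled region that imputes poorly, so rely on the typed SNPs there.

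If it stays borderline, fall back on reporting the chip result alongside the sequence result. Imputation adds no animals, so it often adds little power, and a barely significant hit may be overestimated or due to chance. Testing that one SNP in another batch of pigs would be the most convincing next step, and genotyped boars with teat counts will serve too.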